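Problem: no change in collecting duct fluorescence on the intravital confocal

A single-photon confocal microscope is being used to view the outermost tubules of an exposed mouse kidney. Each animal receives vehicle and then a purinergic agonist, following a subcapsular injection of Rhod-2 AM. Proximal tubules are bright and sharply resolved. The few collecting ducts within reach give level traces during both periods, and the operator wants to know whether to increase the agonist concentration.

Likely cause: The ducts contain almost no indicator. Dye placed beneath the capsule stains proximal tubules while largely missing collecting ducts, whichever microscope you use. Inhibiting anion transport with sulfinpyrazone does not help, which suggests poor access, although that explanation is unproven.

Check: Compare duct cytoplasm with an uninjected region at equal depth. Similar brightness means the traces say nothing about your agonist.

Remedy: Switch to micropuncture. Find surface distal segments that fill late after intravenous filterable green tracer. Using a glass tip a few micrometres across, slowly deliver Rhod-2 AM into or beside several of them, trying 100–200 µM in saline first. If the capsule blisters, go deeper. After about 30 minutes, repeat the brightness check, keeping intact, diffusely stained cells in flowing ducts. Verify responsiveness with local ATP at the end.

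After the fix: Spontaneous flashes of roughly three times resting fluorescence may appear, so a peak after dosing proves little. Sample at 1 Hz over equally long baseline, vehicle and agonist periods, and compare mean F/F₀ and peak rate within each mouse. First confirm that the signal stays stable for that long.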